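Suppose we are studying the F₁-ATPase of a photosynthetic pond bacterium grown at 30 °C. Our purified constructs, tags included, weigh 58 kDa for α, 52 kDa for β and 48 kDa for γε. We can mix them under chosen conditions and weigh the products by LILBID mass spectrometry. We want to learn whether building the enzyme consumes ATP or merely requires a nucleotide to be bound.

Each peak comes from a complex that both formed in solution and survived desorption. Since α and β join γε in pairs, the possible masses are

M(n) = 48 + n(58 + 52) kDa.

This gives 158, 268 and 378 kDa. LILBID ions carry few charges, so we mark M/z for z = 1 to 5, together with the corresponding positions for loss of the easily detached ε.

Consider formation first. Replacing ATP with an analogue changes both the chemistry available and the ligand occupying the site. Failure could arise from either change, whereas success without hydrolysis shows that binding suffices. The step from two pairs to three appears especially discriminating, and AMP-PNP can fail there while ADP and ATPγS succeed. An ATP versus AMP-PNP comparison therefore cannot answer our question.

It follows that we need parallel mixtures with all four nucleotides and with none. We use α, β and γε at 3:3:1, 2 mM nucleotide and 2 mM MgCl₂, for one hour at 4 °C. We read the highest n in each, since early intermediates do not guarantee the last step. Finding 378 kDa with ADP, but not in the blank, would show that binding is enough.

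Now consider survival. Complexes separate when nucleotide and magnesium are diluted, so we keep both in the ammonium acetate, accept broader peaks and desorb gently. An empty position at 378 kDa is informative only if ATP fills it at identical settings. Even then, a ring may have formed and broken, so we cross-check by size exclusion and by adding δ, which apparently recognises only complete rings.

Mass does not measure function, so we also compare ATPase rates with cell-assembled enzyme. A shortfall of roughly a hundredfold or more is possible, though partial assembly blurs the estimate.

The AMP-PNP effect rests on limited evidence and varies among laboratories. Treat it as a prediction to check with your own five mixtures.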